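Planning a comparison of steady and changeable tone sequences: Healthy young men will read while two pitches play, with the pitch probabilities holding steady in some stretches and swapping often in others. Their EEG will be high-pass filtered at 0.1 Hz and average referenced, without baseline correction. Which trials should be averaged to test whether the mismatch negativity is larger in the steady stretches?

Prespecify that every deviant and standard must follow at least two identical tones. Pitch changes are deviants, and repeats are standards. Then subsample standards until they equal the deviants in number at each preceding run length.

With this preprocessing, the conventional minimum of five gives a strong overall mismatch negativity, yet sometimes misses its enlargement in steady stretches when tests are corrected across sensors and times. The matched two-tone minimum detects that difference. Accept its less specific definition of deviance, and fix both steps in your protocol.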